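A papillomavirus can break in its L1 gene as it inserts into human DNA, leaving its E2 gene whole. An assay that infers insertion from loss of E2 then reports nothing, because this break lies outside the region being watched.

Influenza subtyping primers proven mostly on bird viruses can also come up empty, even on virus-rich pig swabs, probably because swine lineages differ where the primers bind. Both assays have a narrower reach than the question put to them.

**Exercise**

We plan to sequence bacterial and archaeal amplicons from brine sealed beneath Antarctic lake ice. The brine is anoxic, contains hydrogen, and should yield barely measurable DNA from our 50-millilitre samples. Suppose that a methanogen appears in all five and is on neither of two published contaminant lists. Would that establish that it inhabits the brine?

**Solution**

This argument treats a failure to flag as an all-clear, which is unsafe wherever the target has forms beyond a test's coverage. The lists are like the E2 target or the bird-virus primers, and an archaeal contaminant is like the L1 break or the pig virus. It would go unrecognised, adding a false inhabitant.

Residence is not established. Methanogens and other archaea can show up in extraction blanks, while published lists inherit a bacterial focus. Favourable chemistry cannot identify the DNA's source, and five extracts can share one contaminant. Sequence sampler rinses, drilling water, extraction blanks and no-template controls using primers that detect archaea, exactly as for the brine. If the recurring variant is absent from them at single-nucleotide resolution, write "probable resident". Until then, write "consistent with the chemistry, but of unresolved origin".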